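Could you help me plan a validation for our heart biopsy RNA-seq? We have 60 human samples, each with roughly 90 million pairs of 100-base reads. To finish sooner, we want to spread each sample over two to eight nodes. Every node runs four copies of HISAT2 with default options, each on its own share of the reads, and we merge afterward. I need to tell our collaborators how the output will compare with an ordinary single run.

Start by counting independent aligner processes. You have 8 to 32 per sample, and each discovers splice junctions alone. Learned junctions seem mostly to add candidate locations, so a process that knows fewer will report some multimapped reads as unique.

1. Choose a representative biopsy and align it with 1, 8 and 32 processes. Run both extremes, since the shift grows much more slowly than the process count.
2. Tabulate unique reads and secondary alignments, expressing each change as 100 × (merged − unsplit) / unsplit. Anticipate unique reads rising by 1–2% and secondary alignments dropping by about a tenth. Alignment rate should gain less than a tenth of a point, so checking it alone would miss this.
3. Join unique reads across runs on name and mate, count those with different coordinates, and compare mismatch rates. Greater uniqueness does not establish greater accuracy.
4. Follow up on opposite or far larger changes. My estimates have a narrow basis, and depth, read length or annotation could alter them.
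5. For production, give every biopsy the same few multithreaded processes, perhaps one per socket.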